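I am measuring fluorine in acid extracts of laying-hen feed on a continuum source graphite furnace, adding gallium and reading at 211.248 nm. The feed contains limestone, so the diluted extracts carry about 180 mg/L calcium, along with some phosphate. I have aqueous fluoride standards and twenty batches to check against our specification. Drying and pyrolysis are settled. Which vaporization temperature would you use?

Most people would try 1600 °C to break up the calcium salts. That can cost about a fifth of your recovery, probably because atomized calcium captures fluorine as CaF. It also increases phosphate's positive bias, and aqueous standards correct neither error.

With excess gallium and modifiers, GaF already forms efficiently around 1300 °C, where your calcium should be harmless. Scan a standard and an extract from 1000 to 1600 °C, and work just above the temperature of maximum signal. Evidence for these magnitudes is limited, so check 0.1 mg/L fluoride with and without each interferent.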